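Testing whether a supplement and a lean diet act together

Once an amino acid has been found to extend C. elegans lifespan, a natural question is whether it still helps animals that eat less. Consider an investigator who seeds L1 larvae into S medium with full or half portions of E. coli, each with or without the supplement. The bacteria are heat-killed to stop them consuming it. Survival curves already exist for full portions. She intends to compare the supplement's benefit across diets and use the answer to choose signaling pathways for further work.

A quick reading could conclude that the supplement adds nothing to a lean diet, and so shares its mechanism, when the lean cultures actually contain arrested larvae. Heat-killed bacteria can sustain development with almost nothing to spare, probably because heating destroys essential nutrients. A twofold dilution may induce dauer, although live food can be thinned some thirtyfold before doing so. Survival in such cultures does not measure adult aging.

The decisive precaution is to complete development before reducing food. Grow one population on a portion known to produce adults, wash the young adults, and distribute them among the four treatments. Standardize the temperature and duration of heating, food storage and worm density throughout. Populations reared on live bacteria also need a check for surviving cells after washing.

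When the hypothesis demands lifelong treatment, preliminary work is required. Offer L1s the intended batch at 200, 100, 75, 50 and 25 percent of standard, with and without supplement, alongside equivalent live-food cultures. Tally the proportion of adults each day for about seven days. Thin, dark animals without pharyngeal pumping are probable dauers, and survival of a sample in 1 percent SDS confirms them. Set the calendar only after finding portions on which virtually all larvae mature, since rare escapers form a biased cohort. Where half portions fail, reduce the dilution, increase the baseline or confine restriction to adults. Establish adulthood in all four groups before scoring, and recalibrate with each batch.

Changing the food introduces other difficulties. Live bacteria can metabolize the amino acid and mask part of its benefit, while peptone enrichment can itself shorten life.

The twofold margin rests on limited evidence and may not hold for richer rations, plates or other killing methods. The preliminary series establishes what permits growth locally. Which portion prolongs adult life remains a separate measurement.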